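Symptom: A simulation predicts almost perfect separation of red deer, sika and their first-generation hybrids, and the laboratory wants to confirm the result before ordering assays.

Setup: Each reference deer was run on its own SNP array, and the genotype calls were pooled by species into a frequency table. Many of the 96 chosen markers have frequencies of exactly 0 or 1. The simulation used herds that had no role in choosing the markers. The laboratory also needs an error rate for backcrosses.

Strong predicted power deserves suspicion when frequencies are estimated from the array signal of physically mixed DNA. Measurement error then adds to apparent divergence, and rare shared alleles may read as absent. Such data call for measuring the Fst inflation, moving frequencies off 0 and 1, and shifting the parental populations toward each other.

Here, each deer had its own array. Only the calls were combined, so the frequencies are ordinary allele counts, and an animal carrying a rare allele appears as a heterozygote. No pooling adjustment is needed. Proceed with the standard checks.

1. Apply the usual filters for call rate and cluster quality, and remove duplicate samples.

2. At each marker, divide the number of copies of the allele by twice the number of deer successfully called. Use these frequencies without shifting them toward the other species.

3. Confirm from the sample list that the test herds were excluded from marker selection. Choosing the most divergent markers flatters them in the discovery samples, however those were typed.

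4. Simulate pure animals by drawing both alleles from one species, and first-generation hybrids by drawing one from each. For backcrosses at unlinked markers, draw one allele from the recurrent species and the other using the mean of the two species' frequencies.

5. Classify the simulated deer with the software and probability threshold intended for real samples.

6. Report the proportions correctly assigned, misassigned and unassigned in each class. List backcrosses separately, because they are usually harder to recognize. Include the reference sample sizes, since a small sample can miss a rare allele by chance.

If these checks pass and the backcross error rate is acceptable, order the assays. Many fixed differences are plausible between two species, and artificially shrinking them would understate what the panel can do.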